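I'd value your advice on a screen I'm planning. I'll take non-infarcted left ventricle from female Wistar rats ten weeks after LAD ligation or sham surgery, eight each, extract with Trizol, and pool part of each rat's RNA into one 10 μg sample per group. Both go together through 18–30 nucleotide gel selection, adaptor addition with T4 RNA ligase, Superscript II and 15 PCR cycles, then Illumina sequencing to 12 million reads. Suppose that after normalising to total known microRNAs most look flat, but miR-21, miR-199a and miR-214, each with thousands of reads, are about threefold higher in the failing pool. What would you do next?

Small RNA sequencing counts each microRNA in proportion to its abundance and to how well it ligates and amplifies. T4 RNA ligase favours some sequences considerably, but a given microRNA meets the same bias in two libraries prepared together, so that largely cancels in the ratio. With thousands of reads, counting noise is only a few percent, and the flat majority argues against a normalisation shift. I'd believe that these pools differ by about threefold.

Pooling does hide the variation between rats. Could one animal account for the rise? It would need roughly seventeen times the sham level with the other seven unchanged. That is possible, but a shared response is much more likely, especially as all three microRNAs are associated with cardiac fibrosis and hypertrophic remodelling. You only pooled part of each sample, so the individual values are still within reach.

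I'd take all three forward to RT-qPCR on the retained RNA from each of the sixteen rats, using assays specific to the mature strands that rose, particularly distinguishing miR-199a-5p from -3p. Normalise to two or three abundant microRNAs that were flat in the screen and prove stable across animals. Then compare ΔCt values, eight against eight, correcting for the three tests and plotting every rat. I'd expect the increases to hold, though the exact folds may shift. If they do, relate them to ventricular function and fibrosis to choose one for functional work.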